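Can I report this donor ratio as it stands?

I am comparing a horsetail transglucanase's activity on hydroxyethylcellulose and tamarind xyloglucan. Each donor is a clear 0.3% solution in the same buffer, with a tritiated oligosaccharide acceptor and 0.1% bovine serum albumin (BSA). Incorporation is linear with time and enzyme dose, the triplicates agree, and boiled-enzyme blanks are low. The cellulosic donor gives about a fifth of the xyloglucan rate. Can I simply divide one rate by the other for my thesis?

Best answer: Yes. Subtract each donor's blank, divide the hydroxyethylcellulose rate by the xyloglucan rate, and give the uncertainty from your replicates.

That calculation can mislead when one donor is insoluble cellulose, such as paper or cotton. With only 0.1% BSA, activity on the solid can be strongly suppressed, probably because enzyme clings to the fibres and reaches few chains. Good replicates and linear rates would not reveal this. For such a comparison, you would titrate BSA into the percent range on both donors and measure how much enzyme the solid retains.

Both of your donors are in solution, however. Despite its name, your hydroxyethylcellulose presents no fibres for the enzyme to stick to. Extra BSA generally does little for soluble donors, so keep your present mix.

Report that activity on hydroxyethylcellulose was about 20% of that on xyloglucan, stating the donor concentrations, acceptor, pH, temperature and BSA level. Name the derivative in full, because its rate does not tell readers how the enzyme acts on native cellulose.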